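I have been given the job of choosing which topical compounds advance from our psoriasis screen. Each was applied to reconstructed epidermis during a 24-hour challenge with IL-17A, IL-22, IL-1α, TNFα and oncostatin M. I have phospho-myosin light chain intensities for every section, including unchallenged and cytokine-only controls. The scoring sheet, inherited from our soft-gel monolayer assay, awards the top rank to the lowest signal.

These intensities come from layered tissue, where much of the diphosphorylated myosin lines suprabasal junctions. The challenge can deplete that signal while boosting it in soft-gel monolayers, so our sheet could reward further damage. Since the evidence is slim, I will first check the direction by dividing cytokine-only by unchallenged intensity, both background-subtracted. Then I will score movement toward unchallenged tissue. Before dropping any compound, I will also stain junctions and YAP, which are disturbed in both formats and can be protected without a change in phospho-myosin.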